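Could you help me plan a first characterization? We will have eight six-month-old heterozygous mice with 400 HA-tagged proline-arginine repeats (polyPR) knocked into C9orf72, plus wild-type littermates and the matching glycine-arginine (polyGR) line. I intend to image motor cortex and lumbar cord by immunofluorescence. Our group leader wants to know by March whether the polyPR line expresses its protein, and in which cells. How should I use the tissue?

Keep some of it unfixed, because the expression call needs a lysate immunoassay. In a heterozygous line like yours, neither anti-HA nor anti-PR reveals polyPR in six-month sections, although matching polyGR stains clearly for HA. That polyPR line nevertheless makes the protein and loses about a fifth of its lumbar motor neurons by a year.

1. Divide fresh cortex and cord from each mouse. Freeze one portion and fix the other.
2. Homogenize the frozen portion in RIPA buffer containing 2% SDS and inhibitors. Sonicate, then centrifuge at 13,000g for 20 minutes at room temperature.
3. Measure the supernatant by Meso Scale Discovery sandwich immunoassay, using the anti-PR antibody PR32B3 at 2 µg/ml to both capture and detect. Run wild type for background and polyGR for specificity.
4. Stain the fixed portion with anti-HA 3F10 and PR32B3, each at 1:100. Include wild-type sections, polyGR sections for the tag and, if available, tissue with known polyPR aggregates. Repair any stain whose positive control fails before interpreting it.

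The lysate assay is known to work at three months. An advantage over staining at a matched age is not established, so your split samples will tell you how the two compare in your animals.

If sections show specific signal above wild type, report expression and its position, without declaring unstained cells empty. If both assays are negative, examine repeat integrity, assay sensitivity and the transcript. For the transcript, use RT-qPCR with one primer spanning the exon 1–2 junction and one in the HA tag, normalized to β-actin. Matching the polyGR line's RNA level would not establish matching protein.

Positive lysate with blank sections shows that staining misses the protein, without revealing why. In that case, tell your group leader that polyPR is expressed and its location is unknown, and proceed with phenotyping.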